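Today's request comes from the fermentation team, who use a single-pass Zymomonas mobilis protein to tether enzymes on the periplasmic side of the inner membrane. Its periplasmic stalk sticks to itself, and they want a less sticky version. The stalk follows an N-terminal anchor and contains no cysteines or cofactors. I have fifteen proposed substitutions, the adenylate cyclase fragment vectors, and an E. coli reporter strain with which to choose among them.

The finished tether needs its anchor, which makes it tempting to screen the whole thing. Yet that screen could return fifteen blue spots and make me throw away useful designs. Membrane crowding might saturate the reporter, though the cause is unsettled.

I will therefore screen the stalk alone, deliberately leaving it in the cytoplasm. That means no tail, no transmembrane helix, and no signal peptide. I will keep the stalk's first turns, put T18 or T25 where the anchor used to be, and mutate both copies.

If the unmodified stalk gives strong color over empty vectors, I can pick designs that lose color yet remain abundant by immunoblot. Anchored versions will run in parallel, but their staying blue will not disqualify a pick. If the parent stalk is silent, or the anchor proves to drive association, I will use full-length crosslinking instead.

I cannot assume that an approach supported by one protein transfers to ours. The finalists and an unaffected design need crosslinking as complete tethers in cells, followed by a separate enzyme activity test.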